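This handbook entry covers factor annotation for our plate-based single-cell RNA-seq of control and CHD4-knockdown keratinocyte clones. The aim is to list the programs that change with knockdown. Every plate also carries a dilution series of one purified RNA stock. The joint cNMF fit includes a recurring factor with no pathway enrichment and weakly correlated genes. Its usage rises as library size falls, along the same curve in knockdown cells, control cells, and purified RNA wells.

An incoherent, unannotated factor can represent real transcriptional variability when a perturbation makes individual cells derepress different genes. In that case, perturbed cells should use it more than controls at equal depth, and it deserves tests of cell similarity and clone dispersion against shuffled data. Here, aliquots of a single RNA stock follow the same curve as both groups of cells. Those wells have no biological differences between them, so treat the factor as technical and follow the ordinary cleanup.

1. Save the plot of usage against library size, marking the three sample types. It documents the reason for exclusion, which missing enrichment alone would not justify.

2. Apply the usual thresholds for total counts, detected genes, and mitochondrial fraction. Use identical thresholds in both arms so that the rules themselves do not create a difference.

3. Count the cells lost from each clone and plate. Concentrated losses can reveal a preparation problem and can leave a clone too small to summarize reliably.

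4. Remove the purified RNA wells from the matrix. They have served their purpose and should not shape the biological factors.

5. Refit control and knockdown cells together, choosing the rank by stability and reconstruction error. Normalize usage to sum to one per cell so that cells can be compared.

6. If the depth-related factor remains, label it technical and leave it out of biological interpretation. Keep its loadings in the records so that others can review the decision.

7. Annotate the remaining factors from their leading genes, coexpression, and enrichment. Compare median usage between arms with clones as the replicates, because cells from one clone are not independent.

8. Repeat that comparison at matched depth. Usages are fractions, so a large technical share in shallow libraries can depress the other factors. Report the programs whose changes persist.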